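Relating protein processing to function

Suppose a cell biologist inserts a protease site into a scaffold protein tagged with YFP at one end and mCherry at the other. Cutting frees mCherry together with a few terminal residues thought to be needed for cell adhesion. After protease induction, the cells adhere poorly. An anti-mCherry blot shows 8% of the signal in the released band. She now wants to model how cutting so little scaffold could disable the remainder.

Before modeling an effect on the remainder, establish how much remains. Free mCherry can be badly under-detected on a blot relative to its precursor, and a share below one tenth can conceal cleavage of about half. Simple depletion might then explain the poor adhesion.

Begin by probing the same lysates with anti-GFP. For each antibody, divide product signal P by the sum of P and uncut signal U. A much higher fraction on the YFP side exposes unequal detection. In equally loaded lanes, also calculate 1 − U(induced)/U(uninduced), remembering that this counts general degradation and measures small losses poorly.

Next, blot matched amounts of wholly cut and uncut scaffold. Their product-to-precursor signal ratio is k, and the cleaved fraction is P/(P + kU). The generality of the bias is uncertain, so k must be determined locally. Finally, verify the fraction without blotting, using FRET between cut and uncut limits if the tags are close enough.

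A dominant effect needs explaining only if cleavage still proves low.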